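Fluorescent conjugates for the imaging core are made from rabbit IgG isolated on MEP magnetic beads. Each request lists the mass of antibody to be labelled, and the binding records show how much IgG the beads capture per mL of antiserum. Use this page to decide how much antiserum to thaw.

1. Plan a ten-minute elution in 0.5 M acetate, pH 4. At 50 mM, most IgG can stay attached, even with added acidity.
2. Allow 1 mL per 20 mg of beads, because crowding reduces release.
3. Divide the requested mass by IgG captured per mL, then by 0.75, since about a quarter stays bound. Add a margin for cleanup, as stronger acetate carries more impurities.
4. Confirm that factor on an aliquot with an IgG-specific assay before thawing the rest. Other groups have had uneven results, so substitute your measured fraction.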